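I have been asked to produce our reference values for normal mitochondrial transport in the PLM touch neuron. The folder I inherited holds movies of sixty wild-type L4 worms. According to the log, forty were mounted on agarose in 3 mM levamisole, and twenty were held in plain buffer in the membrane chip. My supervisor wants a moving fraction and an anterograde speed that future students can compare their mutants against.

Most people would start by averaging all sixty animals for the tightest error bars. But that average would depend on how many happened to receive levamisole. I should expect the drug to roughly double the proportion moving and take about a quarter off anterograde speed. With biases running in opposite directions, no single correction will rescue both numbers.

My baseline therefore comes from the twenty untreated worms. I will use equal durations and the same stretch of axon, count a mitochondrion as moving if it covers at least 0.6 μm in five frames, and confirm that stationary jitter stays below that. Each worm gets its own ratio of moving to total mitochondria and its own mean anterograde speed. The other forty go in a separate table, labeled with dose and exposure.

Could the chip simply be suppressing movement? The evidence is narrow enough that I want to check. I will run chip-only, drug-only and chip-plus-drug animals side by side, keeping chip pressure constant. If treated worms look alike on either mount, levamisole is responsible.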